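It is easy to conclude that the transcription factor Oct4 cannot work without its own linker, since substituting the linker of Oct6 can abolish activity. Yet that swap imports an extra arginine from an adjacent motif, possibly upsetting charge or spacing. Leave it out and some activity survives.

Likewise, a kinase silenced by a mutation in its partner-binding pocket seems to need the partner, although the mutation may also disturb a surface that activates the enzyme. When an edit spills beyond its target, the target looks too important.

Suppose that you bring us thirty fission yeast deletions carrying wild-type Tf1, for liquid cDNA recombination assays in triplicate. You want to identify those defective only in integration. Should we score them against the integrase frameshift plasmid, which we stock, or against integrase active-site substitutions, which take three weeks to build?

Both controls stop integration, but the frameshift spills over. As the swap disturbs a motif, and the pocket mutation perhaps a surface, it removes something extra: the protein itself, which stimulates recombination independently of catalysis. It therefore overstates the cost of failed integration, and deletions acting earlier would join your hit list.

Take the three weeks. Inactive but stable integrase gives about 67% of wild-type recombination, so a deletion at the frameshift's 45% is missing a third of its expected signal. We will verify each substitution's protein level and failure to integrate, draw the cutoff a little below their average, and measure Gag and integrase in every candidate.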